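Dear colleague,

Urethane is meant to keep a mouse anaesthetised during long recordings. In degenerating retinas, however, it also slows and sharpens a spontaneous electrical rhythm, for reasons nobody knows. A filter designed from those recordings ends up tuned too low and too narrowly.

Similarly, MitoTracker Red is meant to reveal mitochondria, but in living Arabidopsis it can make them look longer, possibly through altered membrane voltage. Every stained control shares the distortion. In both cases, what makes observation possible changes what is observed. Now to your proposal.

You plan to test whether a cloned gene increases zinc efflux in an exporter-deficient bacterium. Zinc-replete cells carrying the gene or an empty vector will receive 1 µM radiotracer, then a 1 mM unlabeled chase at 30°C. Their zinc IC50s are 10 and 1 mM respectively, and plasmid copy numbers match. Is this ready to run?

Your chase is the anaesthetic, and your empty-vector cells are the treated baseline. At their IC50, excess zinc can slow label loss, probably by inhibition or internal dilution. A gene that merely improved tolerance might thus seem to increase export.

Please choose the chase as you would any dose, against each strain's tolerance. Begin both at 0.1 mM, and add 0.3 and 1 mM alongside unchased controls. Measure total cellular zinc by ICP-MS before and after each chase. Exclude doses where label loss slows as total zinc soars, and credit the gene with faster efflux only if the difference survives at a dose that overloads neither strain.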